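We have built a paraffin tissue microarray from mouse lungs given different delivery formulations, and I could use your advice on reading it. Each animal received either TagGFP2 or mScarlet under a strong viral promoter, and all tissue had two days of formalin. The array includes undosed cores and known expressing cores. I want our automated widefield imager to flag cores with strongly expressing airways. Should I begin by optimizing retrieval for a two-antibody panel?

Hold off on the panel until you have imaged one array section unstained. Both proteins, when plentiful, can retain useful fluorescence through embedding, and the heat retrieval you would be optimizing may erase it.

Put the slide on a 60°C plate just long enough to melt the paraffin. Move it every 3 minutes through two xylenes, 95% ethanol, 75% ethanol and finally water. Apply aqueous antifade with DAPI, coverslip it and load the imager. Preparation should take under an hour.

Have the instrument focus on DAPI. Fix one exposure per color, slightly below saturation in the brightest core, and disable automatic adjustment between cores. Flag signal that traces cells and clearly exceeds undosed airways. Each animal had one reporter, so anything lighting up in both colors is likely autofluorescence.

Laboratories disagree on how well reporters survive, and the fraction retained is unknown. Check yours by immunostaining the next section and comparing the known expressing cores for each protein. Use that stain to settle dark or borderline cores too, before you reject any formulation.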